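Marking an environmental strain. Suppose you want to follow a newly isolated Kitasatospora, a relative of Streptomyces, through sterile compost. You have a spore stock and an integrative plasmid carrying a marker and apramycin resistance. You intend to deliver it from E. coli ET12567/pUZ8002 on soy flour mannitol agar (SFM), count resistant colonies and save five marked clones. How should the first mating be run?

Try two agars and two donors together. In Streptomyces sp. MC1, plasmid pSC001 gives exconjugants, meaning recipients carrying it, on casein starch agar (CSA) but none on SFM. On CSA, donor S17-1 typically gives MC1 a 10- to 30-fold higher yield than ET12567/pUZ8002. Should your strain behave similarly, SFM alone would make it look impossible to mark.

1. Prepare SFM and CSA with 10 mM MgCl₂. One liter of CSA takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7.0.
2. Heat a single spore batch for ten minutes at 50 °C, then hold it in broth for two hours at 37 °C to start germination.
3. Spread 10⁷ spores with 10⁷ washed donors for all four pairings, so that inputs match. Add plasmid-free donor controls, which should yield nothing resistant.
4. Allow 14–20 hours at 30 °C. Overlay with nalidixic acid to suppress E. coli and apramycin to select. MC1 takes 50 µg/mL each over the whole plate volume; check these doses on your strain.
5. Count on day ten. Include strange colonies, because genuine MC1 exconjugants are yellow, creamy and sporeless on selective CSA with magnesium.
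6. Restreak under selection without added magnesium or calcium. Run PCR across both plasmid–chromosome junctions to prove integration.

A student might ask, "Can I count on this, and what if every plate is bare?"

There is no guarantee, since MC1's rankings aren't established for Kitasatospora. Test your donors and plates on a recipient known to conjugate. If that fails, fix the materials and handling. If it succeeds, try your isolate as unheated, homogenized 24-hour mycelium, replacing MgCl₂ with 60 mM CaCl₂. That swap doubles or triples MC1 yields from mycelium but usually reduces those from spores. Once clones appear, retain the standard pairing if it provides your five, and otherwise use the top performer.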